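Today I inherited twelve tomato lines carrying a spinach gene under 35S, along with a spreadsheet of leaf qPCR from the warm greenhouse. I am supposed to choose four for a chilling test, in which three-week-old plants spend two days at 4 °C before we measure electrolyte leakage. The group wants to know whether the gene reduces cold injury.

Ordinarily I would take the spreadsheet's top four, but that assumes the transcript survives chilling. If it dwindles, I could miss real protection. The evidence I know is limited to salt, so I need to check cold directly.

I'll sample every line and wild type, chilled and unchilled, during the two-day window, with three independent pools each. Subtracting the mean Ct of cold-stable references from transgene Ct gives ΔCt. I'll keep the four lowest chilled values and record retention, 2^−(ΔCt chilled − ΔCt warm). Widespread loss would leave a negative result inconclusive.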